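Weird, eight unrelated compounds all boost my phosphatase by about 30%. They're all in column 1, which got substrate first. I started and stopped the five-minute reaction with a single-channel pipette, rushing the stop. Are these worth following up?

Probably not, as this looks like a timing artefact. If you added substrate slowly and stop solution quickly, column 1 incubated longest, and an extra 90 seconds on a five-minute reaction gives you 30%. Eight unrelated activators landing in one column would be a remarkable coincidence.

Look at your existing data in pipetting order first. A downward drift across the plate, especially in any vehicle wells, supports timing. One small repeat should then settle it:

1. Put the eight compounds in triplicate at the original concentration in scattered interior wells, with matched vehicle controls among them. Put vehicle alone down column 1 as well.
2. Start and stop in the same order at the same pace. Use a multichannel if you can borrow one, or do one well every 10 seconds against a timer.
3. Lengthen the reaction to 20 minutes with about a quarter of the enzyme, so that small slips matter less. Check that it stays linear and uses less than about 10% of the substrate.
4. Include each compound with substrate but no enzyme, to catch any signal from the compound itself.

If the boost disappears, drop them as activators. If vehicle in column 1 still reads high with even timing, suspect an edge effect from temperature or evaporation. Bring the plate and reagents to assay temperature, cover the plate, and fill the outer wells with buffer only.

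Should any compound stay high in its new position after blank subtraction, run a dose response with 0.01% Triton X-100 in the buffer, since apparent activators sometimes just keep dilute enzyme from sticking to plastic.

I'd also rerun the rest of the original plate, because the same drift could have hidden real inhibitors in early columns and created false ones in late columns. If your substrate can be read continuously at assay pH, as DiFMUP can, measuring slopes removes the stop step altogether.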